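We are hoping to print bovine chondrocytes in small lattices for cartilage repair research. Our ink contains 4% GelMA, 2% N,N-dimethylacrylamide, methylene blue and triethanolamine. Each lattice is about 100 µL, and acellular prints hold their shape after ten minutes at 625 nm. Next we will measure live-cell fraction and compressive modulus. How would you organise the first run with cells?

The customary approach is to print quickly and rinse warm, but that heats the cells while most of the dimethylacrylamide may remain unpolymerised, and warmth greatly increases its toxicity. Plan to cure and rinse at 4 °C.

Cold protection rests on limited fibroblast work, so first check that your chondrocytes tolerate chilling alone.

Add fresh cells to ink cooled as far as handling allows, and print onto a chilled surface. If extrusion at 4 °C needs excessive pressure, try 3% GelMA, which cures more slowly. Choose an exposure at 4 °C that leaves an acellular lattice intact after an hour at 37 °C.

Give each cured lattice two ten-minute soaks in about 6 mL of medium at 4 °C. Transfer it to new medium, and only then let it warm up.

Compare viability with room-temperature prints on days 0, 1 and 7, because death can be delayed. Measure the modulus of both groups, and chill every cold print for the same time, as cooling before illumination can stiffen GelMA.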